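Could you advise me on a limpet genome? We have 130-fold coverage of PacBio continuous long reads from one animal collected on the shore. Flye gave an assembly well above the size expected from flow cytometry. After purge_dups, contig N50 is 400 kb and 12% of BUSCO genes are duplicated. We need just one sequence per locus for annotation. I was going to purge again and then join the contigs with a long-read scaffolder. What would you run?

This pattern usually develops when an animal's two chromosome copies differ enough to assemble separately, with contigs ending where they diverge. Another purge leaves those ends in place, so I would change the assembler's input before joining anything.

Take the haplotigs, or spare allelic contigs, that purge_dups flagged. Map your reads against them and the retained contigs together, using LAST and last-split. Drop reads placed on haplotigs, keep everything else, including unmapped reads, and start a fresh Flye run. With fewer competing paths, it can extend through former breaks.

Continue flagging, filtering and assembling until nothing is flagged. Filtered loci will sit near 65-fold, so set new cutoffs from each depth histogram. Half depth alone will no longer identify a haplotig.

Save every assembly, since an intermediate one may offer the best combination of N50 and low BUSCO duplication. Exclude any that lose appreciable completeness, then polish your choice.

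Support for this comes only from limited Nanopore work in tunicates, so judge the benefit against your present purged assembly.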